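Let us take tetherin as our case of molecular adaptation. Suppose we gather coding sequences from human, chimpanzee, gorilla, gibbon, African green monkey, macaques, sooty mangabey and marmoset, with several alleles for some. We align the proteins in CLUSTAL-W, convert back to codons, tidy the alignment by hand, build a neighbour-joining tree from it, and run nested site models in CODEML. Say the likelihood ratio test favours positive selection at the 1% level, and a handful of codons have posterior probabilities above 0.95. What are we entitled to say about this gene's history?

The site models ask whether some codons accumulate amino acid changes faster than the synonymous rate would predict, given the tree and alignment. A neighbour-joining tree from one short gene could contain errors, and a wrong branch can make one substitution look like several. To overturn the result, though, those errors would have to create much of the repeated change at your best sites. The divisions among apes, Old World monkeys and marmoset are deep enough to be recovered reliably. The likely mistakes involve short branches, such as those among alleles or among human, chimpanzee and gorilla, which carry few substitutions. They might move a borderline codon across 0.95, but are unlikely to erase the overall signal. Rerunning on the accepted species topology is an easy check.

Misaligned codons can also mimic selection. These primate proteins are similar enough for most positions to align unambiguously, and aligning proteins first preserves the reading frame. I would hesitate only over a selected codon immediately beside a gap, such as the short deletion in the human cytoplasmic tail.

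Including several alleles introduces polymorphism and possibly recombination, which these models do not represent well. However, differences within species should be a small share of the total divergence, so this matters mainly for a site whose support comes entirely from those alleles.

You are entitled to say that there is good evidence that tetherin has undergone positive selection during simian primate evolution, with recurrent amino acid replacement at a subset of codons. The sites above 0.95 are the strongest candidates under the model, though probably not a complete list. The analysis does not identify which lineages were affected, when selection acted, whether it continues, or what drove it. Conflict with viral antagonists is a plausible explanation to test functionally, but attributing it to Vpu, Nef or any particular virus needs further evidence.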